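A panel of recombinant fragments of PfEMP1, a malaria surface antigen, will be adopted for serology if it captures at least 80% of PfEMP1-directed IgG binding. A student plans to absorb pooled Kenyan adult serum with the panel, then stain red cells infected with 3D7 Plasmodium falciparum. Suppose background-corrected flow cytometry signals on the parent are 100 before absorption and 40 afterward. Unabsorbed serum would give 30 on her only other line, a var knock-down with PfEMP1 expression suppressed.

**1. Does the panel pass?**

That cannot yet be decided. It removes 60 units out of an apparent 70, or 86%. However, 3D7 var knock-downs bind about twice the immune IgG of parasites lacking the PfEMP1 trafficking protein SBP1, so that denominator depends on the baseline.

**2. What should she add?**

She should incubate both stage-matched lines with and without 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, add inhibitor, wash and stain, confirming that parental binding falls. With Kenyan adult sera, this takes the 3D7 knock-down to roughly the knockout level. Calling that corrected signal T, she should report 60/(100 − T) beside 86%. If T were 15, coverage would be 71%.

**3. What is the extra IgG actually sticking to, and does that change the advice?**

It is most likely leftover PfEMP1, although another antigen could be responsible. She reports both figures either way, and would need PfEMP1-specific staining or adhesion on the knock-down before preferring the second. She should adopt the panel now only if both reach 80%.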